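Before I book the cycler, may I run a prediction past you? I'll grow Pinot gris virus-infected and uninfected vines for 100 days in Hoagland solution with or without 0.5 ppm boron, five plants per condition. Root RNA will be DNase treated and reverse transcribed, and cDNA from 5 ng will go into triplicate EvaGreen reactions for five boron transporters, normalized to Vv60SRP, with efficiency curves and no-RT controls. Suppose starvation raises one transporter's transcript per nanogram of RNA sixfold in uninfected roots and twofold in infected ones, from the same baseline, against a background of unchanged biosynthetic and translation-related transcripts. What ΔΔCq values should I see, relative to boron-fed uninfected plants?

You should see about −2.6 for starved uninfected roots, −1.0 for starved infected roots, and zero for boron-fed infected roots. The calibrator group is zero by definition.

I'm taking ΔCq as transporter minus reference, and then subtracting the mean ΔCq of the fed uninfected plants. With amplification close to doubling each cycle, sixfold more template crosses threshold log₂6, or 2.58, cycles earlier, and twofold more crosses one cycle earlier. The two fed groups share a baseline, so they should coincide.

The part I'd pause over is Vv60SRP, since it encodes a ribosomal protein, and starved roots that stop growing could turn down such genes and inflate the apparent induction. But you've specified that translation-related transcripts are unchanged, and this is one of them. With equal RNA input, its Cq should be level across all four groups, so normalizing to it preserves the changes per nanogram.

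Your efficiency curves will give the small adjustment to those numbers. At 90% efficiency, for example, the shifts would be about −2.8 and −1.1, and efficiency correction would return the same sixfold and twofold changes.

Average the triplicate wells and treat the five plants as your replicates. The effect of infection is the gap of about 1.6 cycles between the two starvation responses, meaning threefold weaker induction, which you can test as the infection-by-boron interaction on ΔCq. Go ahead and book the cycler.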